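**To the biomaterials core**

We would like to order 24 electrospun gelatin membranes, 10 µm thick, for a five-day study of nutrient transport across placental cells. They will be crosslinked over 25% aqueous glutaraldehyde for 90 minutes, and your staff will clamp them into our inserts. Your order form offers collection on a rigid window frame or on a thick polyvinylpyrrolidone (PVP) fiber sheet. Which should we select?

**Reply**

Customers usually worry about tearing the membranes, but since we'll be mounting them, you won't have to handle a loose one.

The formats differ more during crosslinking, when the fibers are still soluble and the air is nearly saturated. Holding a structure by its edges cannot stop its smallest parts from absorbing solvent and welding together. Framed gelatin can therefore lose its pores, and you could credit your cells with a barrier that really belongs to the membrane.

Please select the PVP sheet. It collapses in the vapor, but the gelatin on top stays fibrous and does not measurably thicken. The PVP probably draws off moisture, although that explanation is unproven.

We'll spin about 175 µm of it, add your gelatin, and crosslink the layers together. We'll clamp each stack dry with gelatin on the seeding side, dissolve the backing, quench for four hours in 2 M glycine, and wash twice in buffered saline. Please allow for one gelatin-only control, as the size of the advantage is uncertain. Our micrographs of the dry stack should show open fibers above and a smooth film below, and that film will wash away before your cells go on.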